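Turning something down is easily confused with turning it off. Retinal physiologists use a standard drug cocktail to silence signals from rods and cones, yet some output neurons still respond as the light goes on and off, probably because one receptor type is only partly blocked. Anyone who trusts the blockade credits that response to another pathway. Whenever we count an inhibited process as zero, we blame its effects on something else.

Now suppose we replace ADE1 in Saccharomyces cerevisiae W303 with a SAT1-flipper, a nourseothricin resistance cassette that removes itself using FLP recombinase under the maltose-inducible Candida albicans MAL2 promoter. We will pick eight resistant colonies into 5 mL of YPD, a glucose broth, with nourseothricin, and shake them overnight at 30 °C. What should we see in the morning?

A prediction of eight dense cultures trusts glucose as the physiologist trusts the cocktail. But this promoter leaks in S. cerevisiae, leaving some FLP, like those unblocked receptors, free to act. It probably keeps cutting out the marker and producing drug-sensitive cells. We would blame the transformation, and discard correct clones as false positives.

The retina cannot tell us which culture conditions will work. That is a particular fact about this yeast: it grows poorly in nourseothricin broth, yet grows on selective agar. So expect thin cultures, and change the plan. Streak on YPD plates with 10 or 75 µg/mL nourseothricin, choosing a dose that stops the untransformed parent. Allow two to three days at 30 °C, then patch onto fresh selective agar and scrape off the cells you need.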